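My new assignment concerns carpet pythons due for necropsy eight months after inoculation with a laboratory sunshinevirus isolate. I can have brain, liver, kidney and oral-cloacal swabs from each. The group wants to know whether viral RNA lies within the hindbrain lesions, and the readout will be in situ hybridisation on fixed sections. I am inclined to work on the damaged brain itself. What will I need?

The species and timing make me think of isolation. After months of infection, carpet python brain has the most consistent lesions but yields nothing in routine culture, so for that purpose I would choose high-load swabs, liver and kidney.

My readout, however, is hybridisation on fixed sections. Nothing has to grow, so failure to grow cannot affect it. The question is also about location, and an isolate from a kidney or swab could never place virus inside a brain lesion. Brain is the right specimen.

1. I will have each brain removed promptly, freeze a small piece for qPCR, and fix the rest in 10% neutral buffered formalin, keeping the hindbrain anatomy intact and fixation times consistent.
2. After paraffin embedding, I will cut serial sections and stain the first with haematoxylin and eosin to map the lesions.
3. I will apply the sunshinevirus probe to the neighbouring section, so that signal and damage can be matched closely.
4. Each run will include known positive material and uninfected python brain. Further sections will receive an irrelevant probe to reveal background and a host RNA probe to check preservation.
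5. With the slides coded, I will score signal inside lesions, at their margins and in undamaged areas, noting which cells contain it.
6. I will repeat any run whose controls fail, then compare the accepted slides with qPCR on the frozen pieces.

Signal within a lesion will place viral RNA there, without showing that it is infectious or that it caused the damage. A lesion without signal will be recorded as having no viral RNA detected. Both are answers to the question I was given, so I am requesting the brains and ordering the probes.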